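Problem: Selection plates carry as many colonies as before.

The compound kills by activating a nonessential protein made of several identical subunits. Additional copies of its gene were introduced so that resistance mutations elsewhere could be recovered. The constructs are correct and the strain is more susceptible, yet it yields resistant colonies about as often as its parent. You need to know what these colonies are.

Suspect a mutation in just one copy. Ordinary assembly-defective subunits can sequester normal subunits in inactive complexes, so spare genes may not reduce the frequency.

Compare target protein in both strains, with and without drug and any inducer. Estimate each locus's contribution during exposure, when an induced native gene may overwhelm the others. Provisionally attribute high resistance to the strongest locus and intermediate resistance to weaker ones. Because supporting evidence is limited, verify this by sequencing each copy and promoter individually. Pursue other targets only in isolates with all copies intact.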